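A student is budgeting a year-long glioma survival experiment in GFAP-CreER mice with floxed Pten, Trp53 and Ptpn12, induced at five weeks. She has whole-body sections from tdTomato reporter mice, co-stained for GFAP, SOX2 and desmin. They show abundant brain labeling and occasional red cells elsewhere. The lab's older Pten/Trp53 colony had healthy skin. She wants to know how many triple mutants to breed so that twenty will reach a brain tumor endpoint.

**1. Can she borrow the attrition rate from the older colony?**

No. GFAP-CreER can recombine in a small fraction of skin endothelial cells. Losing Pten and Trp53 produces no vascular skin lesions, but losing Ptpn12 as well can give nearly every mouse angiosarcoma, forcing euthanasia before gliomas develop. Her stains cannot identify endothelium, so a red cell on a vessel would pass for glia.

**2. What should she measure before choosing a number?**

She should stain for CD31, locate vessels first, and then inspect them for tdTomato. This requires reporters induced on her own schedule, plus uninduced controls. Alongside brain and other organs, she should section mediastinum and head, limb and perianal skin, even if they look blank. CD31 goes on every tissue, with PROX1 to identify lymphatics. Confocal stacks and nuclear ERG help exclude neighboring glia and pericytes.

At each site, she divides double-positive cells by total endothelial cells, sampling several sections and mice because labeling can cluster. Zero among N cells gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells.

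**3. How would labeled endothelium change her plan?**

She should co-stain CD31 with Cre to test for current expression, then age a pilot group, watching for dark skin lesions. Any vascular tumor needs histology, CD31 and PROX1 staining, and PCR for recombined alleles. A malignant, CD31-positive, PROX1-negative mass supports angiosarcoma, and deleting the same genes with Tie2-CreER tests its origin.

The number of triple mutants she needs is twenty divided by the fraction of pilot mice reaching a brain endpoint. If that fraction is tiny, she may need another driver. The pilot matters because labeling shows only a risk, and the evidence rests on one line on a mainly FVB background.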